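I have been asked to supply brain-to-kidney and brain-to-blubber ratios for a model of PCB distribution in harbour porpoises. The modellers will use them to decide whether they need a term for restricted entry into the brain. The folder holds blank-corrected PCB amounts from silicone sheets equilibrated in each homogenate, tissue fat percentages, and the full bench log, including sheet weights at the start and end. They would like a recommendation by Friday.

First I must correct every sheet by its own fractional weight gain, f, since absorbed lipid brings extra PCBs: C = A / [m(1 + Kf)]. A is the amount, m the starting mass and K the congener's lipid/silicone partition coefficient (failing that, about 23).

Neither fat percentages nor one average will serve, because brain sheets tend to gain half as much as those in leaner kidney. That alone could lower brain roughly 7% against kidney, and more against blubber, mimicking a modest barrier. The pattern is weakly established, so I'll check replicates and send each animal's ratios both ways.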